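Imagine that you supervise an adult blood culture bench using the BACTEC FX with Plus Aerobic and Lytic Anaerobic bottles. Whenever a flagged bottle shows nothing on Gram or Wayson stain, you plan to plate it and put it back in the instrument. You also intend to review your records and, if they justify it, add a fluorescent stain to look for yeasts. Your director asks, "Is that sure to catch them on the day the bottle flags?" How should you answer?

You should say no. The plan is sound, but the benefit of the extra stain is unproven.

Start with what happens in these bottles. About seven in eight cultures with two empty smears grow nothing. Among the isolates from the rest, about half are yeasts, nearly all Candida albicans, and about a third are Gram-positive cocci. You would never predict that from your everyday positives. The two stains let through at least one C. albicans in ten, but only about one Staphylococcus aureus in a hundred or fewer, and that gap outweighs the difference in prevalence. An excellent overall sensitivity conceals it.

Now, why can't you promise that fluorescence will help? Acridine orange may reveal more yeasts, but the reason they are missed has not been established. If the trouble is too few cells in the drop, a brighter stain could still give you an empty slide.

So take things in this order. First, subculture and reincubate every one of these bottles. That is the most important step, because it lets you recover an organism without having seen it, although growth takes time.

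Second, pull at least a year of flagged cultures. For each species, make three columns: seen on the initial Gram, seen only on Wayson and missed by both. Divide the third column by the sum of all three to get the miss rate.

Third, count again by patient episode, because one persistent candidemia can supply many isolates.

Fourth, compare each species' share of the third column with its share of all positives. Your proportions may differ from the ones I gave you.

Fifth, if C. albicans is over-represented across patients, try acridine orange on a fluorescence microscope and score its readings against subculture.

Tell your director that plating and reincubation start today, and that you will not let a blank slide exclude candidemia.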